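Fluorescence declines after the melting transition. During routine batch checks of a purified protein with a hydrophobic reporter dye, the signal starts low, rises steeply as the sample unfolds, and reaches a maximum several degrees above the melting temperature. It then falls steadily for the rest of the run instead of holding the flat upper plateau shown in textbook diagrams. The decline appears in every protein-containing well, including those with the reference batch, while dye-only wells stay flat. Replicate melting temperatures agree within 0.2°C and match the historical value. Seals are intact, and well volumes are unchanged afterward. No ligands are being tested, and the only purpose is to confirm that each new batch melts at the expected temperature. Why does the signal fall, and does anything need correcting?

Nothing needs correcting. The decline is normal in a dye-based melt, and your tight replicates and agreement with the historical Tm show that the assay is doing its job.

The dye fluoresces when it binds hydrophobic surfaces exposed by unfolding. With further heating, the unfolded chains aggregate and bury those surfaces, leaving fewer binding sites. Higher temperature also weakens dye binding and reduces the fluorescence of the dye that remains bound. Textbook diagrams show an idealized transition without these effects. Your dye-only wells stay flat because free dye in water has very little fluorescence to lose.

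Keep taking Tm from the peak of the first derivative on the rising edge. If you use a Boltzmann fit instead, end the fitting window at the fluorescence maximum, since including the decline distorts the midpoint. Stay with whichever method produced your historical value, and keep the ramp rate, buffer, and protein and dye concentrations fixed, because the apparent Tm depends on them.

Continue running the reference alongside each batch. Investigate only if a batch falls outside your acceptance window (about 1°C is a reasonable choice), starts with unusually high fluorescence, or develops a shoulder or broader transition. To save time, you can end the run 5 to 10°C past the maximum.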